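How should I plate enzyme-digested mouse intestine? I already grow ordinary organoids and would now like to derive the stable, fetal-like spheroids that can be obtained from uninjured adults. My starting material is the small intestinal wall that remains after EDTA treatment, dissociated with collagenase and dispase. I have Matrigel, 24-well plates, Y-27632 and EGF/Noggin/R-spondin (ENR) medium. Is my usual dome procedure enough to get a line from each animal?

Best answer: Probably not. Expect domes to work for only about a third of your mice, whereas letting the cells attach first should work for nearly all.

Pipette the washed cells, in 250 µL liquid ENR, onto 150–200 µL of already solid Matrigel. Leave them for an hour at 37°C. Carefully aspirate, cover with 100–150 µL Matrigel, let it solidify, and add 500 µL ENR plus 10 µM Y-27632. Putting a gel layer beneath a cell–gel mixture misses the attachment step.

This is one lab's finding, so try both ways on a shared digest.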